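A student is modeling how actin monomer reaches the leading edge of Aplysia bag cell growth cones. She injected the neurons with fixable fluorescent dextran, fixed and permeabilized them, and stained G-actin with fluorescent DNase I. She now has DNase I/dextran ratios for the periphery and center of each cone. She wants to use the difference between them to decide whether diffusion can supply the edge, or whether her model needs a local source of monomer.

Before fitting the model, measure how much staining remains in each region of sister cells extracted alive.

**1. Why does the model depend on this measurement?**

DNase I also binds filament pointed ends and mitochondria, which remain when monomer washes out. Dividing by dextran corrects only for thickness. Central mitochondria bind probe while excluding dextran, so the plain ratio probably understates peripheral enrichment and could hide the need for a local source. Blocking the probe with G-actin cannot distinguish monomers from ends.

**2. What should she do at the bench?**

She should prepare two sister groups of about a dozen cones each, repeating across cultures. One is dextran-loaded, fixed in formaldehyde, then permeabilized. The other is extracted alive for 3–5 minutes, washed once, then fixed. The buffer contains 1% Triton X-100, 100 mM PIPES (pH 6.9), 5 mM EGTA, 5 mM MgCl2, 4% PEG 35,000, and 10 µM each of phalloidin and taxol, brought to about 1000 mOsm with salts and sucrose. Both groups get 5 µg/mL DNase I, identical imaging, and background subtraction.

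Imaging a fixed cell before and after permeabilization checks that any dextran loss is uniform. Six minutes in 500 nM jasplakinolide should flatten a turnover-dependent gradient.

**3. Which numbers go into the model?**

In fixed-first cells, she masks pixels with negligible dextran and calculates R = DNase I/dextran and E = R(periphery)/R(center). Each region's residual fraction is f = mean extracted-first DNase I / mean fixed-first DNase I. Dextran is omitted because extraction removes it. Higher central f suggests that E is too low, while higher peripheral f means enrichment could be spurious.

She should report E and f, bootstrap both groups, and fit both R and R × (1 − f). That correction is unvalidated and assumes extraction removes all monomer while sparing other sites. Neither value gives absolute or polymerization-competent concentrations.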